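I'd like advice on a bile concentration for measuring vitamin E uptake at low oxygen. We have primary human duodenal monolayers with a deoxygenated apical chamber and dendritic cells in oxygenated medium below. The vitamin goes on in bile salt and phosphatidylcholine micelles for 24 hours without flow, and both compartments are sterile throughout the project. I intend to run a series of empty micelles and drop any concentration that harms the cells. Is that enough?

Yes, that is the right design. A bile-only screen misleads when live commensals will share the hypoxic chamber, because bile and bacteria can offset each other's damage. Your cultures stay sterile, so any harm from empty micelles is harm your real assay would face.

Test 0, 1, 2, 4 and 8 mM bile salts at 4:1 with phosphatidylcholine, in replicate, for the whole 24 hours. Keep the dendritic cells and the deoxygenated chamber, since a dose tolerated in air may be damaging at low oxygen.

Score live/dead staining and Lucifer Yellow permeability, calculated as basal volume × basal concentration / (area × time × apical concentration). Compare these with bile-free hypoxic inserts, and discard doses that are worse by more than replicate variation allows.

From those remaining, take the one nearest the fasted level of about 4 mM that keeps your vitamin solubilised. If only a lower dose passes, use it and report it. Check once that loaded micelles are tolerated too, then start the uptake measurements.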